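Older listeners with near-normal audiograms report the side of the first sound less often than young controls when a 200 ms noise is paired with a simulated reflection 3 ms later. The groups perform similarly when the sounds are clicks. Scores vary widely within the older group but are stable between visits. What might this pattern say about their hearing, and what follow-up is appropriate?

The likeliest explanation is that some of the older listeners make poorer use of binaural timing during ongoing sound. With clicks, the lead arrives separately and gives a clean onset cue. With 200 ms noise, it is alone for only 3 ms, after which the overlapping sounds produce fluctuating interaural time and level differences. For broadband noise, this overlap normally favors the lead, possibly because listeners emphasize rising envelopes within each frequency band, when timing tends to point to the lead. Sensitivity to temporal fine structure often declines with age despite a good audiogram, which could weaken lead dominance for noise while sparing clicks. The stable scores suggest real individual differences, but do not establish synaptopathy or a central disorder.

These listeners might instead give less weight to those rises, or more to level cues or to the end of the sound, where the reflection is alone. Slight hearing loss or asymmetry could also contribute. Check first whether click scores are at ceiling, since an easy task could hide a group difference.

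I would start by repeating the noise task at delays of about 1, 2, 3, 5 and 8 ms, comparing the original stimulus with versions that remove the lead-only onset, the lag-only offset, or both. A group difference that persists with both removed implicates ongoing cues, while recovery without the offset suggests that the trailing reflection was drawing responses. Also test independent lead and lag noises, whose overlap favors neither side. Subtracting those scores from the identical-noise scores estimates the overlap's contribution for each listener. Include single-source trials to confirm basic lateralization, and ask whether they hear one sound or two, since a split image can also lower scores.

Then measure interaural phase sensitivity at 500 Hz, or use the TFS-AF test, with level-difference thresholds for comparison. If timing sensitivity predicts individual scores after allowing for age and audiogram, that supports the first explanation. If it doesn't, look at cue weighting and attention.

Clinically, this result alone calls for no treatment or imaging. Otoscopy, tympanometry, extended high-frequency thresholds and otoacoustic emissions would help reveal subtle peripheral loss, and a speech test with spatially separated talkers would show whether it matters in daily life. Refer anyone with listening complaints, clear asymmetry or one-sided tinnitus to audiology.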